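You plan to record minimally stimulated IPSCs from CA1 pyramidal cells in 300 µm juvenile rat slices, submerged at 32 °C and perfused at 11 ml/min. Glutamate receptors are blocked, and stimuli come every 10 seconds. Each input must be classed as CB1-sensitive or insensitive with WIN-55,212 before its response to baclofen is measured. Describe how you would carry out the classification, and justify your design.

Model answer. Two drugs must act in turn on one preparation, and the first is lipophilic, yet it has only to answer a yes-or-no question. Such a compound can linger after a long exposure, probably because it builds up in the tissue. How poorly it reverses may therefore depend on how it was given, and a label requires only a detectable response.

Here, the customary 10 minutes or more of WIN would leave sensitive inputs depressed, so that baclofen's effect would be measured on an already inhibited synapse and could be underestimated. An antagonist would leave the receptors occupied. Concluding that WIN has to come last would sacrifice the advance classification unnecessarily.

At this flow and temperature, a short, submaximal pulse of WIN can be washed out. Record a 5-minute baseline, apply 1 µM for 2 minutes, and stop without awaiting a plateau. Sensitive inputs fall by about 40%, with wide scatter, so average the sweeps in the dip, failures included, and compare them with equally long baseline windows. Wash for about 5 minutes with no antagonist. Because the evidence for recovery is limited, require each input to return stably to its baseline range, washing longer or discarding it otherwise. Then apply 10 µM baclofen for 5 minutes.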